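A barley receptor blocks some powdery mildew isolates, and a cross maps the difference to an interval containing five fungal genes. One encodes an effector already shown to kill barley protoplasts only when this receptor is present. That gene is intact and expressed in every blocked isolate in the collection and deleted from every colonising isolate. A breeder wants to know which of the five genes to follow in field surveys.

The usual screen pairs each candidate with the receptor and looks for death, so it cannot reveal a suppressor. That matters when colonising isolates retain an intact, expressed trigger, and candidates must then also be tested for rescue against receptor plus trigger. Here, however, the validated trigger lies inside the interval, and its deletion explains colonisation. Proceed with the pairwise screen in barley protoplasts, including receptor-only and receptor-free controls. Confirm that the effector causes receptor-dependent death, then use its presence or absence as the survey marker.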